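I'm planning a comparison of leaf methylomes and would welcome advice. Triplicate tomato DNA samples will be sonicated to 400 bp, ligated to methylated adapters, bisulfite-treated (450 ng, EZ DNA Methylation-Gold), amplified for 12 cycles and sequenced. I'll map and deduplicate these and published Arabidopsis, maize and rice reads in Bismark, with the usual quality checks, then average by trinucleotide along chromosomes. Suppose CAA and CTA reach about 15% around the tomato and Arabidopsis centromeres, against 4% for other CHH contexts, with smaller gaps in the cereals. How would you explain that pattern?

My first thought is whether the chemistry could create this. Incomplete conversion mimics methylation, and bisulfite damage followed by PCR can favour methylated molecules. But conversion failure is usually around 1% or less, and I would need an eleven-point excess specific to CAA and CTA, repeated in independently prepared Arabidopsis libraries. Modest inflation of absolute levels is plausible, but that pattern is not. Chloroplast reads split by trinucleotide would confirm this.

I also wonder about repeats, since mapping is incomplete there and motifs could be unevenly distributed among methylated transposons. However, these contexts are interspersed on the same reads, so neither effect is likely to give a nearly fourfold difference.

I would explain the pattern as real methyltransferase preference. Arabidopsis CMT2 is recruited to H3K9me2-rich pericentromeric heterochromatin and favours CWA, meaning CAA and CTA, whereas RNA-directed methylation through DRM2 is much less selective among CHH contexts. Tomato most likely has a similar chromomethylase activity. The smaller cereal gaps suggest a smaller or less selective chromomethylase contribution, which fits maize lacking CMT2, although repeat distribution also affects chromosome averages. Assigning the tomato enzyme would take mutants, in which I would expect the CWA excess to collapse.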